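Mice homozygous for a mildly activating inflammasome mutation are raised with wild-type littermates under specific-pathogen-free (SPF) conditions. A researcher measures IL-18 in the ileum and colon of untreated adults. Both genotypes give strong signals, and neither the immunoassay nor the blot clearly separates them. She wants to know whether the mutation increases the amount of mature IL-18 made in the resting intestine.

Normal gut microbes induce intestinal IL-18 in wild-type and mutant animals alike, and they account for most of the wild-type signal.

**Question 1. Can she conclude that the mutation has no effect?**

She cannot, because the microbial background may be large enough to hide it. Littermate controls give both genotypes the same background but leave it in place. In germ-free animals, wild-type IL-18 drops to very little, while IL-18 driven by the mutation can continue. Adding a stimulus is an unreliable alternative, since it may raise both genotypes equally.

**Question 2. What experiment should she do?**

She should first measure serum IL-18, which may differ even in her present colony and help justify several months of work. A gnotobiotic facility then transfers heterozygous embryos into germ-free mothers and intercrosses the offspring. The resulting homozygous and wild-type littermates stay in isolators until harvest, with sterility checked by culture and 16S PCR.

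She needs both genotypes under both housing conditions, matched for age and sex, with numbers based on pilot variance. She collects serum and snap-freezes flushed, weighed, whole ileum and colon. She then assays all groups together, normalizes to weight or protein, and blots one mouse per lane.

**Question 3. How should she interpret the measurements?**

For each segment, she calculates D, the mutant mean minus the wild-type mean, within each housing condition. She tests the interaction, D(germ-free) − D(SPF), which should be positive if microbes concealed the effect. Germ-free wild types should also have much less IL-18 than SPF wild types. A maturation claim requires a stronger 18 kDa band, because extra 24 kDa precursor can inflate an immunoassay.

The approach rests on a single homozygous line, and masking remains unproven as the mechanism. Her mutation might instead need microbial ligands, which is another reason to keep the SPF groups. More cleavage alone would not identify the protease or cell responsible, or demonstrate disease.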